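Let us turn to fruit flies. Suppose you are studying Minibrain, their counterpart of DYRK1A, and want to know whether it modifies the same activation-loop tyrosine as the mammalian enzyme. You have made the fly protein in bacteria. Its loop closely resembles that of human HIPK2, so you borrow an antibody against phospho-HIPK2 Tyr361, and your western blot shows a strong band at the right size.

Most people would add a kinase-dead lane, watch the band disappear and name the residue. But killing the enzyme erases all its autophosphorylation, so that shows only that it phosphorylates itself on tyrosine. Nor do resemblance and precedent help, since this antibody still binds bacterial DYRK1A whose Tyr321 has become phenylalanine.

Make the equivalent Minibrain substitution and run all three proteins at equal loading. If the band persists, the antibody cannot assign your site. If it disappears, use a general phosphotyrosine antibody to confirm that the mutant still autophosphorylates before believing the assignment.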